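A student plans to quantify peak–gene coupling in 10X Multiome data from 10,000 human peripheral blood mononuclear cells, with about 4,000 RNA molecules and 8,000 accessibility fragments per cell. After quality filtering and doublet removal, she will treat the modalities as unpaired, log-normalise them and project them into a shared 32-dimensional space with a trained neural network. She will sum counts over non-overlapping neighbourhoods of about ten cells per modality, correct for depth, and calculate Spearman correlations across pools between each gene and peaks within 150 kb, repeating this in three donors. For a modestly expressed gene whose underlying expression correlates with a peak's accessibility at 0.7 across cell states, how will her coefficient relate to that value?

Most of the signal is lost at capture. As a rough example, a gene at 25–50 transcripts per million yields 0.1–0.2 molecules per cell, or one to two per pool. The peak has only two DNA copies per cell, and with 8,000 fragments spread over roughly 100,000 peaks and background, it yields perhaps 0.5 fragments per pool.

Those counts then pass through the embedding, where imperfect matching can pair RNA and accessibility from somewhat different states. That usually weakens the correlation further, especially within cell types. Depth correction rescales the counts without removing their sampling noise, and Spearman ranking turns the many zeros into ties.

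If the true variation across pools has a standard deviation equal to its mean, signal accounts for about 50–65% of the gene's variance and 33% of the peak's. The observed correlation is approximately 0.7 times the square root of their product, or about 0.3 before matching errors.

She should therefore expect a substantial underestimate, roughly 0.2–0.35, and all three donors will reproduce the bias. Pools of 50–100 cells using the true barcode pairing would reduce it, at some cost in state resolution. To estimate the underlying value, she should fit a count-noise model or correct using split-half reliabilities.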